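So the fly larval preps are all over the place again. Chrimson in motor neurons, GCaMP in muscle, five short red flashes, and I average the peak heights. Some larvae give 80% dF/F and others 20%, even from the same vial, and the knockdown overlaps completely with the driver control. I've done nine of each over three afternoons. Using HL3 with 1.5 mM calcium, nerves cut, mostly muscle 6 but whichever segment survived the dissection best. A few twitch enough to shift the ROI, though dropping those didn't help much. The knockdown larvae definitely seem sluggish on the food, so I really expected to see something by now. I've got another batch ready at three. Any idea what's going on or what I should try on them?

My best bet is that prep variation is swamping the comparison, while 1.5 mM calcium keeps release high enough to hide a modest defect. For three o'clock, I'd do this:

- Drop to about 0.5 mM calcium, which exposes release defects and reduces twitching. Try a control first, and go up towards 0.8 mM if it barely responds, since HL3's high magnesium also suppresses release.
- Use only muscle 6 in A3 or A4. Reject damaged fibres or those already bright at rest, because a high baseline shrinks dF/F.
- Match stretch, light intensity and time since dissection, and alternate genotypes, ideally blind.
- Keep the blue imaging light low, as it also activates Chrimson.
- Give single flashes at three durations, say 2, 10 and 50 ms, 20 s apart, then a short train to look for rundown.

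Before then, plot your existing responses against background-subtracted resting fluorescence, segment and day. Bright baselines with small responses point to damage, while a day effect suggests saline, illumination or retinal. Also compare flash one with flash five, since averaging could hide depression.

If tidy preps still overlap, the sluggishness may arise centrally, which cutting the nerves removes from your assay. Film a few larvae crawling on agar to confirm it, then use junction potential recordings as the more sensitive test of transmission.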